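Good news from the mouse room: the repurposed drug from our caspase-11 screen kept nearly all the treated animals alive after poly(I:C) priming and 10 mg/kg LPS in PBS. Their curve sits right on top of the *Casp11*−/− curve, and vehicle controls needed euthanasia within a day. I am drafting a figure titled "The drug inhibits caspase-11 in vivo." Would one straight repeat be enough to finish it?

A repeat would leave the target unresolved. Losing TLR4 can also save primed mice at 10 mg/kg, so a drug acting there could overlay your knockout curve equally well. Raise LPS just until primed *Tlr4*−/− mice dependably meet euthanasia criteria, observing beyond two days. Try 25 mg/kg in PBS first, though evidence for that number is limited and your colony may differ. Verify that *Casp11*−/− mice still outlast wild types, while expecting most to succumb. Now run drug and vehicle in wild-type and *Tlr4*−/− mice. Your title needs protection in both, backed by binding or enzyme evidence.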